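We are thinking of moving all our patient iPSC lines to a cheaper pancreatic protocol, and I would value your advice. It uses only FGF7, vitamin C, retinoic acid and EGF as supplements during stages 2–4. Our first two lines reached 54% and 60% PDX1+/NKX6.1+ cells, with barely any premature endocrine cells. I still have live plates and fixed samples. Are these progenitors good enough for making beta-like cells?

Neither result settles that. Without BMP inhibition, double-positive cells can harbor an intestinal program and produce very little C-peptide. Co-stain PDX1, NKX6.1 and CDX2, with definitive endoderm as the negative control, and divide triple-positives by all double-positives. If that share is high, try 50 ng/mL Noggin throughout stages 2–4, checking that CDX2 drops while progenitors persist. Low CDX2 is insufficient, though: brief stage 2 LDN193189 lowers it without improving endocrine differentiation. Evidence is limited, so induce each line's conditions side by side and choose on C-peptide+/NKX6.1+ yield.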